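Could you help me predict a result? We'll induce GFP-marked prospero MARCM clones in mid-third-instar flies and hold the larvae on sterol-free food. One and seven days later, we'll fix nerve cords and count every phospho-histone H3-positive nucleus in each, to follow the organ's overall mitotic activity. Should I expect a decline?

A falling count in stressed tissue makes me ask whether cells have merely lost the tag that admits them to it. Isolated neutrophils, for example, shed an identifying enzyme and get undercounted by some blood analysers. In larvae like yours, many mutant neuroblasts become quiescent-like and lose GFP within about a week, despite retaining Miranda, which can mimic tumor regression.

That error needs GFP to decide which cells are scored, and your count has no such step. A mitotic nucleus is included whether or not its cell is green.

So any decline will be real, and one is plausible since both normal and late-induced mutant neuroblasts divide rarely by day seven, though the extra mutant cells made after day one could offset it. Count the whole cords as planned.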